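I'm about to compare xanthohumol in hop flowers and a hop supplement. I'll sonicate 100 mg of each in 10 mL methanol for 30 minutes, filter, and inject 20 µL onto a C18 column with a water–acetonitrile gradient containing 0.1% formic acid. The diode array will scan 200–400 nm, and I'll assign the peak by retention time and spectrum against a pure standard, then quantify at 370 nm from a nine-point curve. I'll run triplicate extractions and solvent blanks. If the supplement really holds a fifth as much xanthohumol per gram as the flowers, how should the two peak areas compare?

Let's start with what this method relies on. It suits hop material, where xanthohumol dissolves readily in methanol and is the dominant compound absorbing at 370 nm in its part of the chromatogram. Our flowers fit that description, so we need to ask whether the supplement does too.

Could something else sit under the peak? Processing can convert xanthohumol to isoxanthohumol, but that is a flavanone, which absorbs mainly near 290 nm, contributes little at 370 nm and elutes earlier. Hop bitter acids have some absorbance at 370 nm, but they generally elute later and have different spectra. Related chalcones look more similar, but are minor and usually separate. To turn a fifth into even a quarter, an interferent would have to add 25% to the supplement peak while matching its retention time and leaving its spectrum convincing. Nothing here suggests such a compound, and we can compare spectra across the peak using the data we already collect.

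We also rely on similar recovery from both materials. Supplements usually contain milled hops or dried extract with ordinary fillers, and 30 minutes of sonication in 100 volumes of methanol should extract either well. A special encapsulated formulation might behave differently, but we have no reason to assume one. At a rough 0.1–1% xanthohumol in dried flowers, we would have 10–100 µg/mL in that extract and 2–20 µg/mL in the supplement extract. Both are far below the solubility limit and readily measured, provided our curve brackets them.

With equal masses, extraction volumes and injections, area should track content. We should expect the supplement's xanthohumol peak to have about one fifth the area of the flower peak, at the same retention time and with the same spectrum.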